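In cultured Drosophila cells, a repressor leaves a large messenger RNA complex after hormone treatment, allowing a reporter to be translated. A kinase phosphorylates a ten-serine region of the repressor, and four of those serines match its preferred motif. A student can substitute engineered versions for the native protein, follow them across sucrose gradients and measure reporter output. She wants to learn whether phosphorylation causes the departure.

Gradient profiles arise because bound repressor sediments with the heavy complex while free repressor stays near the top, whatever caused it to let go.

Question 1. Why might replacing all ten serines leave the profile normal?

The serines may support binding as well as accept phosphate. Losing all ten could loosen the repressor enough to depart without phosphorylation, concealing a block that fewer changes would reveal.

Question 2. What should she make at the outset?

She should prioritise alanines at the four motif sites, accompanied by overlapping pairs, those four plus a neighbour, the other six alone, and glutamates at the four. The ten-site mutant runs in parallel, since the sites might be redundant. She should pursue whichever shows most retention relative to wild type and check for reduced reporter output.

Question 3. What would indicate concealment?

The ten-site protein would be less phosphorylated than a subset mutant yet function better. Easier salt extraction would support weakened binding. She needs that test because the idea comes from one yeast protein and may not generalise.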